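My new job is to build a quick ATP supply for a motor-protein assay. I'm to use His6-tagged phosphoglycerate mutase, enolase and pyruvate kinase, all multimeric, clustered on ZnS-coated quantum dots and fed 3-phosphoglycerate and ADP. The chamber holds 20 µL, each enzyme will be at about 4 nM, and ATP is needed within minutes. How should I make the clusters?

These enzymes are also the glue of the structure they work in. Anything that sets as it is mixed has little chance to rearrange, so the pipetting sequence probably decides what sits beside what. I need two handovers, from mutase to enolase and from enolase to kinase. If I pool everything for convenience, more intermediate may drift away, ATP will build up late, and the motors will look sluggish.

Adding enzymes in pathway order can outperform a premix, and adding them backwards can do worse than either. Not every lab finds a benefit, so I'll measure it before any motors are involved.

I'll start with dots in buffer, then add mutase, enolase and finally kinase, with gentle mixing and a 10-minute wait after each. A second version will get a fresh third of the dots ahead of each enzyme, again with 10 minutes between additions, since that can help further. Both go against premixed and dot-free controls in triplicate, with enzyme concentrations and final incubation matched. Whichever makes ATP fastest without shaking goes into the chamber.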